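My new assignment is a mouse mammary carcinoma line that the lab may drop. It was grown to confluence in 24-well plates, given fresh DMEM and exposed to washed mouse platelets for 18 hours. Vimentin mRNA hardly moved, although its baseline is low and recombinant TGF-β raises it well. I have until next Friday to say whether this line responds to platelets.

The gene has room to rise and the harvest was late enough, which leaves me wondering about delivery. Those platelets fell through 1.8 mM calcium and may have activated on the way down. An identical repeat would not test that.

I'll hold the next batch at room temperature at 3.2 × 10⁸/mL in PBS with 0.2% disodium citrate and 1% BSA. A well gets 220 µL of medium, then 4.8 µL of 100 mM EGTA, then at once 15 µL of platelets. That makes about 2 mM chelator, nearly matching the calcium, and 2 × 10⁷ platelets/mL.

One concentration won't settle it, though. The 2 mM figure is only lightly supported, and overshooting 3 mM could wipe out induction and fool me again. I'll also run 0, 1, 1.5, 2.5 and 3.5 mM, pairing all six doses with buffer and TGF-β wells.

After 18 hours I'll rinse and extract RNA. Doses that loosen cells or move either control are out. The best remaining platelet response is what I'll bring on Friday.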